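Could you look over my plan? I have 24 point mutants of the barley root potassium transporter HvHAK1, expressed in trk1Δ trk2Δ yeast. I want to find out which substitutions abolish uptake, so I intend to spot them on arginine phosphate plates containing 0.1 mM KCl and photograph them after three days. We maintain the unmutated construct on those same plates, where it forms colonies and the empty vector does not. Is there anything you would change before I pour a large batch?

Keep 0.1 mM KCl. Such stringent selection misleads when the protein is poorly suited to uptake. Full-length hERG, for example, needs about 5–10 mM, and at 1 mM or less its working and dead alleles all look inactive. Potassium then has to sit just below the level at which empty-vector cells start growing. HvHAK1, however, is a high-affinity transporter, and your two controls already separate on the very plates you intend to use.

1. Pregrow all strains with 100 mM KCl so that inactive mutants start healthy.
2. Wash thoroughly to remove carried-over potassium, and equalise the densities.
3. Spot tenfold dilutions on 0.1 mM KCl, with the unmutated construct and empty vector on every plate.
4. Spot the same dilutions on 100 mM KCl. Poor growth there suggests toxicity or an unhealthy culture.
5. Score a mutant as defective if it resembles empty vector under selection but grows normally at 100 mM.

Experience with rescue assays varies between labs, so confirm that both controls behave as usual on the new batch.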